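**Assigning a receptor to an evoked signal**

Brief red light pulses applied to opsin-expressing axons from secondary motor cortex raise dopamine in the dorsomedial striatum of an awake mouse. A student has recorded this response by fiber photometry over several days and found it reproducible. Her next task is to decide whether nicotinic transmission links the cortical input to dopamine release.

The antagonist should be delivered at the recording site. Systemic mecamylamine, even at 10 mg/kg, can leave this optogenetic response untouched while markedly reducing sensory-evoked dopamine, so a failed injection cannot exclude nicotinic involvement. Use an optofluid cannula, a fiber with a drug channel, to infuse 2 µg/µL mecamylamine at 0.06 µL/min for about 10 minutes. Compare 100 × post-infusion peak / baseline peak against saline sessions in the same mice, expecting slightly under half to remain. Specificity at this concentration is unproven, so confirm that evoked acetylcholine persists.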